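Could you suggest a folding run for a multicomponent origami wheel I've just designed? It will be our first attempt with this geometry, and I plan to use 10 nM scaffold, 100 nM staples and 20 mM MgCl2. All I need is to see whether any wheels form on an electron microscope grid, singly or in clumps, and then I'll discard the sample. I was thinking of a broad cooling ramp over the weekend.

Your weekend ramp suits this job. Long ramps become a drawback when you need a clean stock of separate particles. In some multicomponent designs at your magnesium level, they add many multimers and aggregates without appreciably improving the monomer band over a few hours at the folding temperatures.

You, however, will count a recognizable wheel as success even if it is stuck to another, and you aren't keeping the material. You also don't know where this geometry folds. Some designs fold around 60 °C and others slowly in the mid-50s, so a guessed narrow program could miss and make a sound design look like a failure. A broad ramp covers those possibilities.

Mix the sample as you propose, denature it at 67 °C for 15 minutes, and let your usual slow ramp run through the weekend. On Monday, run a little on agarose beside scaffold alone, stain a grid, and search several fields for the intended shape. Go ahead and start the broad ramp on Friday.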